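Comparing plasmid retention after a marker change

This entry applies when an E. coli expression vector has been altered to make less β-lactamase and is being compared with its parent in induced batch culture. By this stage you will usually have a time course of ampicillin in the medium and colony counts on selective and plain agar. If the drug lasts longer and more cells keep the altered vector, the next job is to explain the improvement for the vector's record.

Repeat the comparison without ampicillin before recording a cause. Making less β-lactamase both spares the drug and relieves the cell of some protein production, and cultures containing ampicillin cannot separate those effects. In induced T7 cultures, essentially the whole gain can remain when the drug is omitted.

1. Grow each vector with and without ampicillin, each with and without inducer. The drug-free flasks test whether selection matters, and the uninduced flasks show whether expression drives the loss.

2. Sample at induction, every few hours, and the next morning. Plasmid-free cells may eventually overrun both cultures, so late samples alone can conceal a difference.

3. Divide colonies on selective agar by colonies on plain agar to obtain retention. Use a concentration that kills the host but lets each construct plate fully. A weakened marker may need 20 µg/mL, because 100 µg/mL can kill carriers.

4. Subtract the parent's retention from the altered vector's, separately with and without ampicillin. This is the deciding comparison. Similar gains mean that longer selection is not the explanation, whereas a gain that shrinks or vanishes without the drug supports a role for selection.

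5. Read from your measurements how long ampicillin stays above the host's minimum inhibitory concentration. Extrapolating from a half-life can err in either direction. Even a much longer-lived dose may stop inhibiting early in production.

6. If the gain survives without ampicillin, record it as independent of selection and probably due to lower marker burden. Do not dismiss that burden because the recombinant protein seems far costlier, but mark it as inferred, since these counts do not prove it. Until the control is done, enter burden as the leading hypothesis and drug stability as a separate finding.

7. State the protein and times tested. Loss may only be delayed, other proteins may not benefit, and growth and yield need not improve.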